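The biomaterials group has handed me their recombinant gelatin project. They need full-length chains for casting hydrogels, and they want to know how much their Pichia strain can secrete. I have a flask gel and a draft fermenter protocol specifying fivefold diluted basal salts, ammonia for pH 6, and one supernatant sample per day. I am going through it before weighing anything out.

Where does my nitrogen come from? Initially it is just the ammonia that neutralizes the phosphoric acid. In mM, ammonium is about 1.1 × phosphoric acid − KOH + ammonium from added salts. That gives roughly 70 mM here, the nitrogen in only 12 g/L of dry cells. I can't count on a controller that senses acidity to maintain it.

So I'll add 5 g/L ammonium chloride when I make the medium, ahead of the pH adjustment, for nearly 100 mM more. Could I wait for signs of trouble instead? No, because proteolysis in unsupplemented medium can arrive suddenly and leave no gelatin by the next day's sample. Cut chains cannot be rescued.

The starvation explanation is unproven, and gelatin may respond differently from other proteins. I'll therefore assay ammonium and keep gel samples every few hours once the glycerol feed starts, topping up early if depletion looms. The amount of full-length chain will decide my harvest. If breakdown persists with plenty of ammonium, I'll try fewer cells and a briefer induction.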